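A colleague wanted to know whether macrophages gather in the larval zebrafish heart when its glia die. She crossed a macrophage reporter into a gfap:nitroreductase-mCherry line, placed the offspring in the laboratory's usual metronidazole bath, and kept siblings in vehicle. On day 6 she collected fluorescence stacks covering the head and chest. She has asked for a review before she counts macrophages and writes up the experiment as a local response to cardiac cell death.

The treatment cannot yet support the word "local." This driver is also active throughout the central nervous system, and widespread cell death there could redistribute macrophages. She should look at retinal mCherry in her existing stacks, then repeat the experiment with metronidazole injected into the caudal vein.

That change can deplete cardiac glia without detectably depleting retinal cells bearing the same transgene. It may seem hopeless on paper, since injected concentration × injected volume / body volume falls far below a normal bath concentration. However, that figure describes the drug after mixing, and venous blood reaches the heart first. Nor does penetration into nervous tissue mean that enough arrives to kill cells.

For the repeat, she should add a distinguishable nuclear reporter for counting glia. She should inject during days 3 to 5, remembering that cardiac glia appear around day 4. Controls need identical vehicle injections, especially because a puncture attracts macrophages. A pilot of doses and of single versus daily injections will identify the smallest exposure that depletes the heart.

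On day 6, she should measure background-subtracted mCherry in heart and retina and express each loss as 1 − treated mean / vehicle mean. A fall in both calls for less drug. About eight larvae per group is a reasonable start for the heart. Retinal sparing needs more, roughly 16 × (standard deviation / smallest important difference)² per group, with a confidence interval that rules out unacceptable loss.

The evidence for sparing is slim, and early cardiac exposure has not been measured, so she should also inspect the brain, spinal cord and gut. Finally, she should ablate the same cardiac cells by laser, with a control that accounts for laser injury. Similar recruitment under both approaches would strengthen her claim considerably.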